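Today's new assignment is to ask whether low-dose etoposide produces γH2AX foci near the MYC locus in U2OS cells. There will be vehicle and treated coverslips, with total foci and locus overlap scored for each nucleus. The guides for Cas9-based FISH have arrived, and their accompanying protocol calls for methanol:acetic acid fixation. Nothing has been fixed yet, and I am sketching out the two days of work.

My staining has to be finished before any acid touches these cells. Acid first would extract histones and erase nearly all my low-dose foci, whereas completed staining withstands it without crosslinking. So I'll fix in methanol (5 minutes, −20°C), block, apply primary and secondary antibodies, refix in 1:1 methanol:acetic acid (20 minutes, −20°C), wash and run FISH. Counts should hold, though contrast and measured overlap may slip, so vehicle and treated cells get identical processing. Experience varies between labs, so I'll check my final counts against a methanol-only coverslip.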